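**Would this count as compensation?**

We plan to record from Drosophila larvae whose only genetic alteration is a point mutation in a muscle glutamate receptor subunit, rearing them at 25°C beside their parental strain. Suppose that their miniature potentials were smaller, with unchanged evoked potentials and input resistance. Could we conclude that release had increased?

**Best answer**

Comparing altered flies with unaltered ones can mislead when a delivery system accompanies the alteration and acts independently. Muscle Gal4 does this, lowering quantal size by 35–40% and raising quantal content by about 50% at 30°C. That splits the controls into different baselines, so requiring a difference from both can hide hits. Heat can additionally spoil compensation.

The confusion needs a driver, however, and your larvae carry only the point mutation. Their parental strain is the right reference.

So yes, you could. Calculate quantal content per junction as mean evoked amplitude over mean miniature amplitude, compare the genotypes, and report a rise that offsets the smaller quanta as homeostatic compensation.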